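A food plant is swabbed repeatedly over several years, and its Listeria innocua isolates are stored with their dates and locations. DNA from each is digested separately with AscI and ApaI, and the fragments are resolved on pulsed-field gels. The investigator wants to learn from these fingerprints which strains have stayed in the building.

In L. innocua, ApaI failure can belong to a clone whose AscI pattern is perfectly readable. A resident is one clone sampled repeatedly, so its isolates can all fail together. Demanding two profiles then erases its whole history, however abundant it is, and further swabbing cannot restore it.

It follows that AscI alone must decide inclusion and initial grouping. Retry ApaI once on a fresh plug. If it fails again, while AscI cuts that plug and an ApaI control works, keep the isolate, with "ApaI non-typeable" as the second half of its pulsotype.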